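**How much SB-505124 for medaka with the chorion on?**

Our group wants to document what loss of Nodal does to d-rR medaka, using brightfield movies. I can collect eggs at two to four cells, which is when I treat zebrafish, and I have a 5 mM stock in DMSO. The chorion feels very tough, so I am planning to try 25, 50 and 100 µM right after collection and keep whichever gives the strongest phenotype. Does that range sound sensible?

**Best answer**

That series could easily persuade you that the drug is simply too toxic for medaka, or that collapsed embryos are the strongest phenotype. Every well would share the same flaw, which is the starting stage. Medaka exposed before they are blastulae have been reported to disintegrate, even though zebrafish tolerate it. You also have no need to overpower the chorion, as 7.5 µM is enough.

1. Tease the eggs apart with forceps and leave their chorions intact.
2. Put them in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4, with no inhibitor yet.
3. **Hold off until you can see that they are blastulae**, at stages 10–11, roughly 6–8 hours after fertilization. Remove any stragglers. Don't leave it until gastrulation, or Nodal will already have done its early work.
4. Bring the wells to 7.5 µM and do not wash the drug out. Stock volume is final volume × final concentration ÷ stock concentration, so you need 1.5 µL of your stock per millilitre. Give siblings matching DMSO.
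5. Take a frame every 5 minutes at 28 °C, from about 8 to 45 hours after fertilization.
6. Score from late segmentation onward, since the yolk, oil droplets and filaments hide a lot before then. Success means whole embryos with lost somites, severe central nervous system defects and, in many cases, a single eye. Count disintegrated ones separately.

If treated eggs break down while controls live, suspect the stage at addition first. If they live but look only mildly affected, adjust the dose without starting earlier.

The evidence is limited to one strain in one lab, and the cause, frequency and dose dependence of the disintegration are not known. To check your own fish, test several stages against several concentrations and keep the lowest consistently effective dose at a stage they survive.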